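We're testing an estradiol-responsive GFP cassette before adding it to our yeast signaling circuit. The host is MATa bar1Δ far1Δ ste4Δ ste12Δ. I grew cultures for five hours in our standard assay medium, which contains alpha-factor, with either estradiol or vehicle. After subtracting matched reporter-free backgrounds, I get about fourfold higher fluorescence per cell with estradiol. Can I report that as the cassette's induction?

Yes, report the ratio you calculated. A rise of this size would be ambiguous if you were switching on the mating pathway, which can increase reporter per cell severalfold regardless of promoter. That effect requires Ste12, however, and your host lacks both Ste12 and the G protein subunit Ste4. The alpha-factor therefore cannot produce it, and you need no scatter correction for it.

Calculate the background-subtracted estradiol-to-vehicle ratio for each independent culture, then give the average and spread along with the estradiol dose and exposure time.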